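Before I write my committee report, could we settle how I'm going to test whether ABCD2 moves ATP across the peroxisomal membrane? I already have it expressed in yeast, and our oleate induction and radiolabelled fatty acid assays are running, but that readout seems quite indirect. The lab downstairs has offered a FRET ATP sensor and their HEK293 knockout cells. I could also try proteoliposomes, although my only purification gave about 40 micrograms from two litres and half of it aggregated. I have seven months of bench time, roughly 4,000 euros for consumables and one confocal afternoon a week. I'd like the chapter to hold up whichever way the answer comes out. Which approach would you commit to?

I'd commit to the FRET sensor in your yeast, where ABCD2 already expresses. Your purification yield makes proteoliposomes too risky for seven months.

1. Spend two months validating a peroxisome-targeted sensor in an ant1 pxa1 pxa2 deletion background, with Ant1 rescue as the positive control. Grow on 2% ethanol without oleate or Tween 80, since oleoyl-CoA appears to compete with ATP and can mask ABCD2 even when Ant1 works.
2. Spend three comparing ABCD2, an ATPase-dead mutant and empty vector, using a plate reader if possible. Include cytosolic and ATP-insensitive sensors, and octanoate oxidation as a second readout. The competition is unproven, so add oleate to parallel cultures and see whether any gain shrinks.
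3. Keep two for repeats, using confocal afternoons throughout to confirm localisation.

Your fatty acid assay with a long-chain substrate can show that ABCD2 is functional, making a negative result on ethanol defensible. Report a positive as ABCD2-dependent ATP accumulation, since proving direct transport needs reconstitution. If Ant1 gives no clear signal by month two, switch to the HEK293 cells.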